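The TUNEL stain is meant to reveal broken DNA, using an enzyme that labels the ends. When damaged mouse eggs recover without microtubules, the stain fades, and you might credit them with excellent repair. Yet the damage persists. Their chromosomes have become disorganised, which probably keeps the enzyme out.

Now consider counting malaria parasites in a mosquito's gut. Fix the tissue with paraformaldehyde, apply one particular surface antibody, and a heavy infection can vanish from view, probably because the site it recognises has changed shape. In each case, a treatment spoils detection while the target remains.

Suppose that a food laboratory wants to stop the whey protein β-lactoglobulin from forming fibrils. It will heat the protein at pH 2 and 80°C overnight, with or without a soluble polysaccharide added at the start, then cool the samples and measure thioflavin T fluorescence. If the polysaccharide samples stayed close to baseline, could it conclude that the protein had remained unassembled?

Ask yourselves whether the treatment could affect the probe's access as well as the target's amount. Wherever it can, concealment passes for disappearance. Here fibrils stand in for the breaks or parasites, and dye for the enzyme or antibody. A polysaccharide clinging to fibrils could earn a reputation as an inhibitor without preventing anything.

We don't know whether this one clings. But we do know that Aβ42 monomer with non-ionic amphipol, another polymer, can make abundant fibrils while fluorescence barely moves, possibly because of a coating. That same amphipol holds detergent-formed oligomers fibril-free, with nearly the same reading.

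So the laboratory could claim only a lower signal. It should image both samples by negative-stain electron microscopy once the control contains fibrils, include polysaccharide alone, and compare several fields. Only a scarcity of fibrils there would support suppression.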